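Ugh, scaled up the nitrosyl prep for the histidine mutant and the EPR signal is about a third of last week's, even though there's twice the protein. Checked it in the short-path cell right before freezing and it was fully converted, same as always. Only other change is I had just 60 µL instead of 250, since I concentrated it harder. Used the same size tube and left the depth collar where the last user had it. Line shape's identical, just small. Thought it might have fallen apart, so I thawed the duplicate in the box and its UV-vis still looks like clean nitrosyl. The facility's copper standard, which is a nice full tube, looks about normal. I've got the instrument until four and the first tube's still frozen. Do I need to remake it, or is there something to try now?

Don't remake it. Your short sample is most likely sitting outside the cavity's sensitive center. In a standard 4 mm tube, 60 µL is under a centimeter tall, so a collar setting that works for the full copper tube can largely miss yours.

Keeping the tube frozen, use the depth gauge to put the middle of the sample at the cavity center. Then move it in 2 mm steps, retuning each time, until the signal peaks. Even centered, it won't give double last week's signal, because it fills less of the cavity.

For a spin count, run 60 µL of copper standard in a matching tube at the same position. If that's awkward, dilute the duplicate to 250 µL with anaerobic buffer in the box and refreeze, expecting about half last week's signal.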